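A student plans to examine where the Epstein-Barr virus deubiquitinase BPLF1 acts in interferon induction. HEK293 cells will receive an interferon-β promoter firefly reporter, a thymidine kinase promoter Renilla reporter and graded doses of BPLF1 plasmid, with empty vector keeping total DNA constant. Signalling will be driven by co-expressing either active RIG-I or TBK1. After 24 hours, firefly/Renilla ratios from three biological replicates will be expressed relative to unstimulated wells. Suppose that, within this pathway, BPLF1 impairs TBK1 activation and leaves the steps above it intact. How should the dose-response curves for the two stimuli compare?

Let's follow a transfected cell. It takes up the plasmids together, and over the next several hours begins making BPLF1 alongside its stimulus. Active RIG-I signals through MAVS to endogenous TBK1, whereas extra TBK1 enters the pathway directly. Either way, the cell needs activated TBK1 to phosphorylate IRF3. Could signalling get ahead of the inhibitor? Some may, but both proteins accumulate together, and firefly luciferase turns over within hours. At 24 hours, we mostly see output made with BPLF1 present.

Could abundant TBK1 escape the block? Crowded TBK1 molecules phosphorylate one another, reducing their need for upstream adaptors. However, they are still made inactive and must undergo activation, the step we suppose is impaired. Complete escape would require BPLF1 to affect only a recruitment step that overexpression bypasses. Nothing here specifies that, so a shift in sensitivity is more likely.

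We might also wonder whether a cell full of BPLF1 simply makes less reporter. That cell also makes Renilla, so a general slowdown largely cancels. To mimic strong inhibition, it would have to suppress firefly severalfold more than Renilla. That is unlikely, and raw Renilla counts would help reveal a struggling cell.

We therefore expect both curves to fall as BPLF1 increases, because the block lies on the route used by both stimuli. Their starting fold inductions and slopes need not match, and TBK1 may require more BPLF1. Scaling each to its own stimulated, zero-BPLF1 value should show broadly similar declines, whereas a block above TBK1 would leave the TBK1 curve flat.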